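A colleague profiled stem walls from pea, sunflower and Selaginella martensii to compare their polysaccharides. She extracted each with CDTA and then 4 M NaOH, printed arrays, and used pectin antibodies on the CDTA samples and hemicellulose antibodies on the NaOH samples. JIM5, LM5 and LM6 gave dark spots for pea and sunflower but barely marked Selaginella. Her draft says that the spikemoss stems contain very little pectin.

The conclusion does not follow, because the layout assumes that spikemoss walls extract like those of most flowering plants. Their homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH, where she never looked for them.

She should first probe the NaOH samples with all three pectin antibodies. JIM5 belongs there despite its preference for partly esterified homogalacturonan, since its signal can survive 4 M NaOH. Adding LM19 will check for unesterified homogalacturonan that escapes it.

Few spikemoss species have been examined, so she should establish her own pattern by computing NaOH signal / (CDTA signal + NaOH signal) per antibody, with unsaturated spots from equal starting wall mass. Any doubtful signal should diminish with increasing doses of a polymer-specific enzyme while persisting in buffer alone.

A claim of scarcity would also need sugar measurements on the starting material, each extract and the final pellet. For now, her draft can say only that CDTA released little detectable pectin from these stems.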